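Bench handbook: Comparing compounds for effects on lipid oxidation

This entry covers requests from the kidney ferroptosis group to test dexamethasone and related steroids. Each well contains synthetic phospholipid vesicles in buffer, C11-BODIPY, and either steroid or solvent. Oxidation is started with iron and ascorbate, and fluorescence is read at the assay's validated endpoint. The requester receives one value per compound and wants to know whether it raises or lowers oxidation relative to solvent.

The signal arises when iron-driven lipid radicals oxidize the probe, shifting its emission from red toward green. In living tubular cells given erastin, a single reading can mislead, because dexamethasone may increase death early and reduce it later. That behavior, known from one line, is attributed to glutathione depletion competing with receptor-driven ferritin production. These wells hold vesicles in buffer, with no receptor, glutathione metabolism or protein synthesis, so the standard endpoint comparison applies.

1. Match solvent concentration across wells, because solvents can scavenge radicals.

2. Subtract probe-free blanks in each channel to remove background fluorescence.

3. Calculate green / (green + red) for each well to reduce variation from probe loading. Subtract the value for matched wells without initiator to isolate induced oxidation.

4. Check that solvent controls remain below saturation and that a reference antioxidant suppresses the signal, so that changes in either direction are detectable.

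5. Divide the steroid value by the solvent value and average across independent vesicle preparations. Report this ratio with its confidence interval as a direct chemical effect, since the assay does not measure cellular responses.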